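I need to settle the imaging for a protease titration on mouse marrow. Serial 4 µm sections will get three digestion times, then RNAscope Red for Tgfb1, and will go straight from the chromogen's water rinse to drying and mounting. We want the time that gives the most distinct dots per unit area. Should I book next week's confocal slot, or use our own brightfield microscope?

Counting tiny marks among tightly packed cells makes me ask what might cover them. A dark background removes weak marks from a count while leaving strong ones. In routine marrow sections, hematoxylin-stained nuclei do exactly that, which is why the fluorescent red product must be viewed through TRITC/Cy3 before small cells are declared negative.

That requires dark nuclei, though, and these sections never enter a counterstain. The cells will be just as crowded, but their nuclei will be nearly colourless, and red dots will show against them.

I'll use our brightfield microscope. I'll photograph equal areas of corresponding marrow at 40× under constant illumination, count the dots, and choose the digestion time with the highest density that leaves the tissue intact and the negative control clean.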